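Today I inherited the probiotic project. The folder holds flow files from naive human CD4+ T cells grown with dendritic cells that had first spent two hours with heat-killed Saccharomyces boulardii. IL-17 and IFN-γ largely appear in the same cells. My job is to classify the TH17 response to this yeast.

Two hours worries me. Dendritic cells take many hours to activate TGF-β after dectin-1 senses yeast, and T cells arriving sooner lean toward IFN-γ. Waiting could reverse my classification.

I'll compare two-hour and 48-hour priming within donors, adding active TGF-β1 (20 ng/ml) to duplicate two-hour co-cultures. After five days and restimulation, I'll count IL-17+ cells and the proportion of them expressing IFN-γ. If waiting and supplementation each lower that proportion, I cannot call co-production typical of this yeast. Its kinetics may differ from Candida's, so I'll track active TGF-β too.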